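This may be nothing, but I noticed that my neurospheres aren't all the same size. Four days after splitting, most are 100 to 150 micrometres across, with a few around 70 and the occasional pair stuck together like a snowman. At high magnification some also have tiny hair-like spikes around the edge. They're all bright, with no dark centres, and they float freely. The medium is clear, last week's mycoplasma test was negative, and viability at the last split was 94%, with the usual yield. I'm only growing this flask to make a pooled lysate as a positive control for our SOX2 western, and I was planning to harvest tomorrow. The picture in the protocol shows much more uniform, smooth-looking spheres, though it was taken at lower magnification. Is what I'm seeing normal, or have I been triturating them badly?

What you're seeing is normal, and your trituration sounds fine. Go ahead and harvest tomorrow.

A spread of 70 to 150 micrometres is typical at day four, because spheres start from different numbers of cells and grow at different rates. The snowmen are two spheres fusing, which happens routinely in suspension. The little hairs are microspikes, fine cell processes commonly seen on healthy neurospheres, and they wouldn't show at the magnification of the protocol picture. Harsh trituration would give you debris and poor viability, while too little would leave large clumps from the start.

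For the lysate, collect the spheres at about 200 g for five minutes and wash twice with cold PBS, so that albumin from the medium doesn't inflate your protein assay. There's no need to dissociate them. Lyse in roughly 100 to 200 µl of RIPA with protease inhibitors per couple of million cells for 30 minutes on ice. Sonicate briefly if you can, since SOX2 is nuclear and this improves its recovery, then clear at about 14,000 g for 15 minutes at 4°C.

Freeze single-use aliquots at −80°C so that the same control lasts for many blots. Loading 10 to 20 µg should give a clear band at around 35 to 40 kDa.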